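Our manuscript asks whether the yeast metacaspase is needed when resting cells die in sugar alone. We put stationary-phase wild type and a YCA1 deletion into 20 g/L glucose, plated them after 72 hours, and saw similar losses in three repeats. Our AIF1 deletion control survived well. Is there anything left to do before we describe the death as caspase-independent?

Yes, repeat the comparison with less glucose. Your 110 mM can obscure substantial protection, and neither repeats nor a working positive control will reveal that. Expose wild type to 0, 2, 4, 6, 8, 10, 20 and 110 mM, and find where killing first plateaus above the plating limit. Expect about 10 mM, though evidence across backgrounds is thin. Test both strains there and at 110 mM, comparing log10(mutant survival / wild-type survival) with confidence intervals. Rescue only at the lower dose means dose-dependent protection. For now, claim only that none was detected at 2%.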